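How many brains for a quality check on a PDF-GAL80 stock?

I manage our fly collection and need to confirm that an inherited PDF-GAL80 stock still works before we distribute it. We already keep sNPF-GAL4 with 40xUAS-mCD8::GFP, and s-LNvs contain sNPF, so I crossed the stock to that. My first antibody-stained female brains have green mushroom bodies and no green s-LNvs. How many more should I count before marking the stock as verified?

Best answer: More of these brains will not verify it, because a dead repressor would probably look the same. Although the peptide occupies four s-LNvs and two LNds per hemisphere, sNPF-GAL4 seldom labels them visibly. Without any GAL80, expect roughly none in females and fewer than 0.5 of each per hemisphere in males, even with your reporter and antibody. A driver can reproduce one part of a gene's pattern and miss another.

1. Take your baseline from counts with the same driver, reporter and sex. If you have none, regard the peptide map as the optimistic case. My figures are thinly supported and concern one line, so they establish neither total absence nor a true sex difference. Another insertion or a knock-in could do better.

2. Check your own line without GAL80, in males and females separately. Fix near ZT20, find the clock cells with Timeless and PDF antibodies, and then look for GFP inside them. Green mushroom bodies confirm that the cross and stain worked.

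3. Work out the effort. Seeing k positive control cells takes about k/(2rf) brains, where r is positives per hemisphere and f is the fraction of hemispheres you can score. If r were 0.2 and f were 0.75, thirty cells would cost 100 brains.

4. If r is near zero, switch drivers or settle for an upper bound. With no positives in n brains, the 95% upper limit on the fraction of brains labeled is 1 − 0.05^(1/n), or 26% for ten. Record animals, hemispheres, identified cells and positives.

5. Do the actual stock test with PDF-GAL4, which reliably labels s-LNvs. Compare siblings with and without PDF-GAL80, and verify the stock if GFP disappears from the PDF-stained cells only when the repressor is present.

Your dark cells may still contain peptide or functional amounts of an effector. However, anyone using this combination for behavior should consider other neurons shared by driver and repressor.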